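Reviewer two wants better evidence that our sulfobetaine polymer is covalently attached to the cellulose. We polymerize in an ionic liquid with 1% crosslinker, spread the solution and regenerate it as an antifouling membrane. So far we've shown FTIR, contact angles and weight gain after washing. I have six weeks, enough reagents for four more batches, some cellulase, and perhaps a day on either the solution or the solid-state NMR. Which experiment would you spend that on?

I'd spend the day on solution NMR of a cellulase digest, using material made without crosslinker. Even 1% crosslinker can trap polymer permanently in cellulose, so your present results could equally describe an interpenetrating network or embedded microgel particles. Solid-state NMR would show both components but would probably miss the rare junctions.

Use one batch for your usual reaction minus crosslinker. Use the second for a control, polymerized separately without crosslinker, quenched, then blended with dissolved cellulose and regenerated identically. Keep the third for a repeat and the fourth for your usual crosslinked recipe.

Extract the first two with warm 0.5 to 1 M NaCl, which dissolves free polysulfobetaine much better than water does, until nothing more comes out. Rinse, dry and compare sulfur contents. Retention well above the blend is useful evidence in itself, and you can have it within two weeks.

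Next, digest never-dried portions in acetate buffer at about pH 5 and 45 to 50 °C for two or three days. Heat to denature the enzyme, add salt, centrifuge, dialyze away the small sugars and freeze-dry everything in the bag. Try 20 to 30 mg in 0.6 mL of salty D2O, checking solubility before your booking.

Run proton and DOSY spectra on both samples, then give HSQC the remaining time. You want sugar signals that diffuse with the polymer and are absent from the control. If extraction leaves no polymer in the blend, digest an unextracted piece for this comparison. A positive result strongly supports attachment, but a negative one is inconclusive because long chains carry very few sugar stubs.

Microgel may not form in your solvent, so check the crosslinked solution under a microscope. If you see particles, try diluting a portion fivefold with dry ionic liquid, centrifuging and filtering before water locks them in. Regenerate, extract and compare its sulfur with unseparated material to estimate their contribution.

Tell the reviewer that the digest tests the grafting chemistry without the complication of a network, so it is indirect evidence for your membrane. If the evidence stays ambiguous, describe the membrane as a semi-interpenetrating network (or microgel composite) with possible grafting, and show that its sulfur content and antifouling performance survive prolonged salt washing.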